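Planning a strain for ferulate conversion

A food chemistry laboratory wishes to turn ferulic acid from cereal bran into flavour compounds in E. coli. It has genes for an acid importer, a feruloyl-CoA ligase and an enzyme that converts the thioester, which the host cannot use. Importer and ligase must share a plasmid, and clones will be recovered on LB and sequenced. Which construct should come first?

Start with all three genes together. The precedent is benzoate: in E. coli on rich medium without added substrate, BenK and a CoA-activating enzyme clone singly but yield no correct clones as a pair, whereas adding thioester-consuming enzymes makes the plasmid obtainable. Starting small can thus stall the work.

Whether ferulate behaves likewise is not established. To check, assemble both versions using the same vector, competent cells and uninduced LB, and compare the proportions with correct sequences. Organise the project around the three-gene plasmid, and confirm its uptake and activation before use.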